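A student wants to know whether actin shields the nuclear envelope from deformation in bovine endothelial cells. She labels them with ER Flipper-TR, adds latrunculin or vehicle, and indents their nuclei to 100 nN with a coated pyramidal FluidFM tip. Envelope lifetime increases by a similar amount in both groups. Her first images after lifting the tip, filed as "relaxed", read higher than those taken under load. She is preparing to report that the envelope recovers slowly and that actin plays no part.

**Question 1. Does slow recovery account for her "relaxed" images?**

No. Even an envelope that never recovered would only stay at its loaded value. A further increase, which she should also look for in the ER and at the contact site, suggests that removing the pyramid stressed the cell afresh. Coating the tip does not rule this out. She should not fit the increase as passive relaxation.

**Question 2. Which change matters most for her question about actin?**

She should use a sharpened cylinder, such as one with a 50° bevel and a 1 µm aperture. Cylinders avoid the withdrawal rise and concentrate tension at the contact site, with less in the ER, probably because they displace less volume. Actin disruption can raise envelope lifetime over vehicle with a cylinder while making no detectable difference with a pyramid. Her negative result therefore leaves the question open. Any further pyramid work needs a cylinder comparison of similar stiffness.

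**Question 3. How should she carry out the repeat?**

She begins with a force series at an approach speed of 1 µm/s. Puncture is likely near 10–50 nN for cylinders, where envelope lifetime may dip, and near 50–100 nN for pyramids, where it may not. She regards 150 nN as penetrating.

With hold duration and retraction speed constant, she collects 18–40 second images at baseline, throughout contact, directly after withdrawal and roughly five minutes later.

She outlines the envelope, ER and contact site individually. For each, she takes the long lifetime from a two-exponential reconvolution, with the short component fixed within the image. Per cell, loading equals indented minus baseline, and withdrawal equals the first retracted value minus the last indented value. She compares these between drug and vehicle.

A withdrawal response counts only if it exceeds both drift in untouched cells and creep in cells left indented equally long. Even then, the dye senses lipid packing, so mechanical stress remains an interpretation. Support for this pattern is slight and may not extend to bovine cells, so she first measures its size and duration in a pilot.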